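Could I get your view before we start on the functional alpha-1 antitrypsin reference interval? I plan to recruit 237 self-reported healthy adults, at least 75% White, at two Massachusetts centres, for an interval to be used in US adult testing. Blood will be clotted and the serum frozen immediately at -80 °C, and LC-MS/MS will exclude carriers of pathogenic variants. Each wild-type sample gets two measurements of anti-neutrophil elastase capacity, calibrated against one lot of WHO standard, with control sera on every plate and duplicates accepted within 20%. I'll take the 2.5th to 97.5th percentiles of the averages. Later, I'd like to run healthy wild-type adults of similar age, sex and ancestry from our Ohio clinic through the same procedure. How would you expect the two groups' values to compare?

I picture an antitrypsin molecule leaving the liver and circulating for several days. Its abundance reflects genotype, inflammation and oestrogen, so an unnoticed infection or contraceptive use could raise it. To shift a whole group, though, these would have to be much commoner in one place. That seems unlikely among comparable healthy adults, provided the Ohio donors aren't attending because they are ill.

Next the molecule sits in clotting blood, where neutrophils may release a little elastase or oxidant. Could it be consumed, or have its reactive methionine oxidised? At roughly 20 to 30 µM, it far exceeds the elastase released during ordinary clotting, and serum antioxidants protect it. It then waits at -80 °C, essentially unchanged until thawed. Both groups' molecules make the same journey and meet the same calibrator, so I see little room for a site difference.

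I'd expect the Ohio values to closely match the Massachusetts values in centre and spread, with about 95% inside your interval and a few beyond each end. Small discrepancies at the limits would be unsurprising, since each rests on only about six people. You can verify transfer with 20 Ohio donors, accepting the interval if no more than two fall outside.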